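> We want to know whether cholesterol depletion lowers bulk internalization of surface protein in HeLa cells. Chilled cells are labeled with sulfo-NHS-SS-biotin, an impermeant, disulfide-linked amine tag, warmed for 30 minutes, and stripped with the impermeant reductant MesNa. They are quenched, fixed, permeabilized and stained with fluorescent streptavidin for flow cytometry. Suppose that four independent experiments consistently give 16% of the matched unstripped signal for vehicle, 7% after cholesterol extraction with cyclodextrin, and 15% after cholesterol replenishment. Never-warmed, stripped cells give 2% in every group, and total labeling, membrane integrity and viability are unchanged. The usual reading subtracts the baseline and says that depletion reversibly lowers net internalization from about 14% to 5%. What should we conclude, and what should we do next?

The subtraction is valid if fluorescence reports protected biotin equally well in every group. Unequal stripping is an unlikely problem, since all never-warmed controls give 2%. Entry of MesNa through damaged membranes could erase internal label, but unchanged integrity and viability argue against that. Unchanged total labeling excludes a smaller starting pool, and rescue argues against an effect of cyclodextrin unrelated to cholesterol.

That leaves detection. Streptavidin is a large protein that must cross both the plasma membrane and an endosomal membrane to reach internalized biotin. The protocol includes permeabilization for that purpose, and the rise from 2% to 16% on warming shows that the stain reaches protected label. No observation points to a staining failure in the other groups.

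Streptavidin also detects any surface biotin that escaped MesNa, so does that remainder need to be removed? Here it does not. The readout is bulk fluorescence, to which surface residue, endogenous biotin and autofluorescence simply add. The never-warmed cells capture all three, and they give the same small value under every treatment. Subtracting it leaves 14% for vehicle, 5% after extraction and 13% after replenishment, with the differences between groups untouched.

The data thus support a reversible fall in net internalization of roughly two thirds, and the work can go ahead on that basis with the assay unchanged. The word net matters, because protein that enters and recycles within the 30 minutes is stripped along with protein that never entered.

The useful follow-up is to ask which routes are affected, by measuring early uptake of transferrin and a fluid-phase marker in the same three groups. Residual label varies from lab to lab, so the never-warmed control should still be checked whenever the biotin assay is run.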